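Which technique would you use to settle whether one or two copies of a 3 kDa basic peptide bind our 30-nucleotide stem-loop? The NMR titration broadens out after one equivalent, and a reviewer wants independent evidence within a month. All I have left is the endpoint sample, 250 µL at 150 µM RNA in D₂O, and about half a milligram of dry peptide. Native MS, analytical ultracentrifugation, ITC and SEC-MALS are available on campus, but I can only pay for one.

I'd use native MS. The RNA is roughly 10 kDa, so complexes near 13 and 16 kDa will be easy to distinguish, even in a mixture. ITC needs fresh, unbound RNA, and SEC-MALS could lose a weakly bound second peptide on the column.

1. Exchange 50 µL of your sample into 150 mM ammonium acetate in H₂O, near pH 7, using five or six rounds in a 3 kDa centrifugal filter. This removes both salt and D₂O, which shifts masses and can suppress peptide signals in negative mode. Recheck the concentration by A260, and expect to lose some free peptide.

2. Dissolve the dry peptide in water at about 1 mM. You have nominally 170 nmol, but counterions and water inflate the weight, so check by A280 if the sequence allows.

3. Spray about 5 µM RNA as recovered, then with 0.5, 1, 2 and 4 extra equivalents of peptide. Start with negative-mode nanospray, gentle source settings and m/z 500 to 5,000. Repeat key points in positive mode.

4. Run the same titration with an unrelated hairpin of similar length, borrowed if necessary. Basic peptides stick to RNA nonspecifically, so your reviewer will want this control.

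If the 1:1 complex saturates and any 2:1 signal resembles the control, you have one specific site. A 2:1 complex that grows well beyond the control supports two. Include a point at 20 µM RNA, because a weak second site could fill at NMR concentrations and empty on dilution. That kind of binding could also explain your broadening.

Before paying, ask whether the facility has sprayed intact RNA complexes. If not, or if the reviewer needs the answer in your NMR buffer, choose analytical ultracentrifugation at 260 nm with several peptide ratios. Either way, freeze the unused sample for repeats.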